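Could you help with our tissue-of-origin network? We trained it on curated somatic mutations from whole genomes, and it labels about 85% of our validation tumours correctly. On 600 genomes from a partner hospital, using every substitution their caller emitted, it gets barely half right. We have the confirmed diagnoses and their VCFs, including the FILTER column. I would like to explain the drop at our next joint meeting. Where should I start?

Look first for one dominant artefact. Compare the 96-class spectra of failed, passing and training calls within tumour types, and inspect classes inflated across unrelated types for repeat context. Remove each suspect's failed calls alone, rescore with the model fixed, and divide the accuracy gained by the gain from full filtering.

Blaming diffuse noise overlooks how a recurring error can push predictions consistently one way. One removal can close about four-fifths of the gap, although evidence for that share is thin, so confirm yours in held-out tumours. Filter fully for real predictions.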